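A palaeontologist who finds well-layered inner shell on a fossil prawn will naturally call it a carcass, since lobsters resorb those layers before moulting. But prawn moults can retain them, possibly because lightly calcified animals reclaim less, and the count of dead animals is inflated.

An analyst may likewise seek a bridged branched lipid ahead of its unbridged form on a reversed-phase column, because another lipid family runs that way. For unexplained reasons it follows just behind, and is missed. Both workers have mistaken knowledge of one group for knowledge of its relatives.

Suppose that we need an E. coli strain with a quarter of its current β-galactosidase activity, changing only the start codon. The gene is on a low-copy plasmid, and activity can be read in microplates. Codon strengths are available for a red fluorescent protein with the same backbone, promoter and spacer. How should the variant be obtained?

Again the ready-made guide comes from a different subject, and will project that subject's behaviour onto ours. The fluorescent protein stands where the lobster did, and the enzyme where the prawn did. A listed quarter could prove far too much or too little, and a supposedly silent codon could be ideal.

Matching upstream sequences does not stop start codons from shifting severalfold, or changing rank, between genes. Check the enzyme's opening codons for other in-frame starts, then replace its start with NNN. Assay 100 colonies against the parent, which gives a 79% chance of meeting any particular codon and 99% if three are acceptable. Sequence, rebuild and retest those closest to a quarter.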